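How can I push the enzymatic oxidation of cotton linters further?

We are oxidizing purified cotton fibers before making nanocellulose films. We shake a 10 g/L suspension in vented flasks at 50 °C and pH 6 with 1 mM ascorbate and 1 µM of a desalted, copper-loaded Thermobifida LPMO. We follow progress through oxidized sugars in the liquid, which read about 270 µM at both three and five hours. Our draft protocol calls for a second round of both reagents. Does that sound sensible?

What stands out is that you have 270 µM product from 1,000 µM ascorbate. Each cut needs approximately one ascorbate, so the sugars in solution explain only about a quarter of your supply. Reductant may well remain, with the reaction having stopped because the LPMO damaged itself. Even heat-tolerant enzymes can do this.

If so, your second round should contain only enzyme. More ascorbate could give you less oxidation, probably by raising peroxide production enough to inactivate the replacement. Check this before fixing the protocol.

1. Take your matching readings as confirmation of the stall, but treat the ratio cautiously. Side reactions consume ascorbate, and your assay misses oxidized sites on the fibers. Those can be a large share, especially if the enzyme lacks a cellulose-binding module.
2. Disperse the stalled fibers thoroughly and distribute them evenly among five small flasks.
3. Reserve one as the baseline. Supplement the other four with LPMO, ascorbate, LPMO and ascorbate, or linters and ascorbate. Match each addition to its original concentration.
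4. Shake for roughly 20 hours under the same conditions.
5. Filter off the fibers, digest the dissolved products with endoglucanase, and determine oxidized dimers and trimers by chromatography.
6. Multiply each result by its volume after supplementation divided by its volume before, then subtract the baseline.

A gain from LPMO alone, with none from the two enzyme-free supplements, shows that enzyme loss halted the treatment. Write ascorbate into the second round only if it improves on LPMO alone. Run the check again before a third round, as the original supply cannot last indefinitely.

The evidence comes from very few enzymes acting on microcrystalline cellulose, so cotton may behave differently. Recheck if you move to lignin-rich pulp.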